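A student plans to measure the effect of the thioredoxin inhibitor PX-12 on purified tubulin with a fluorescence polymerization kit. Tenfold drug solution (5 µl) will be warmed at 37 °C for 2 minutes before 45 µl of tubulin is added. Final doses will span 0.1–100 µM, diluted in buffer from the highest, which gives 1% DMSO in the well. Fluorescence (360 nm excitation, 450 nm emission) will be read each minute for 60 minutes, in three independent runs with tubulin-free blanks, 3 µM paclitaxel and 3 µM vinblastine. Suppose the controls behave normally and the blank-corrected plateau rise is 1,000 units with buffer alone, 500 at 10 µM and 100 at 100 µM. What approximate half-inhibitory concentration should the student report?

The student should report a half-inhibitory concentration of about 10 µM, because that dose reduces the plateau rise from 1,000 to 500 units. The 90% inhibition at 100 µM also fits a simple inhibition curve with that midpoint.

The buffer control lacks DMSO, which can affect tubulin assembly. However, the solvent is diluted along with the drug, so the 10 µM well contains only 0.1%, too little to shift the plateau appreciably. Even at the top dose, 1% DMSO would tend to favour assembly slightly and could not account for the inhibition. The estimate therefore stands, and fitting all doses across the three runs will give its confidence interval.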